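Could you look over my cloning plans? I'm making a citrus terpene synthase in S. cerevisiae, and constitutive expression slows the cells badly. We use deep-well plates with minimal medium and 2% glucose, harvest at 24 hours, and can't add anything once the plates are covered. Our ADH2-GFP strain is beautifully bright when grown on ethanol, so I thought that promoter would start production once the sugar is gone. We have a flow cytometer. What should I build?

Picking ADH2 for its brightness on ethanol is the customary move, but that brightness doesn't predict output after glucose exhaustion. In your medium, you might get only a few percent of it.

For your one-day harvest, start with HXT7, which rises across the diauxic shift and peaks near 24 hours. SSA1 peaks nearer 48 hours. The evidence for this ranking is limited, so check it in your plates.

Integrate HXT7, SSA1, ADH2 and TEF1 reporters at one site with matching terminators. Grow them beside a GFP-free strain in your medium plus 100 mM MES. Sample early, every four hours around the shift, and at harvest, tracking glucose and ethanol.

Run 5,000 to 10,000 cells immediately. From mean fluorescence and scatter, calculate N = FL / sqrt(FSC × SSC), then 100 × (N / Nref − 1), using the GFP-free strain for Nref.

Put your synthase behind the two promoters that best combine a quiet start with strong production-phase expression, watching SSA1 for stress-induced leakage. Compare terpene titre as well as growth, since nonproducers also grow nicely.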